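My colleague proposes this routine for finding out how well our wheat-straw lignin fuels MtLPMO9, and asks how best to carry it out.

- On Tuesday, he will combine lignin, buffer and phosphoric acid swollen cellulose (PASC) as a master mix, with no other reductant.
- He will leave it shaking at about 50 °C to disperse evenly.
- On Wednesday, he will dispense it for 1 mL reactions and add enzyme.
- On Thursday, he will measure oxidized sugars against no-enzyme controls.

Move the lignin addition to Wednesday, so that it reaches the PASC unsoaked and at the same moment as the enzyme. The master mix looks harmless because nothing is taken out of it. Yet with these materials, a day together at 50 °C before enzyme addition gives less oxidized sugar. His controls would not expose the loss, and he could wrongly conclude that the lignin is a poor donor or the enzyme is weak.

Not every lab gets the same result, so his first run should also test the master mix. I suggest this sequence.

1. On Tuesday, make enough of the proposed mix for three reactions and three blanks, and hold it as planned.
2. On Wednesday, dispense it with thorough mixing. Prepare six more tubes containing only buffer and PASC from the same stock.
3. Add dry lignin and enzyme together to three of the new tubes. Give the other three lignin and buffer.
4. At the same time, add enzyme to three master-mix tubes and buffer to the remaining three. Each complete 1 mL reaction should contain 20 mg PASC, 10 mg lignin and 0.5 mg MtLPMO9.
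5. Shake all tubes at 1100 rpm and 50 °C for 24 hours, counted from enzyme addition.
6. Stop them alike, measure oxidized sugars and subtract the matching blanks.
7. Compare the two means. If the master mix is lower by more than the replicates scatter, it is costing him yield.

He should not try to improve dispersion by soaking and rinsing the lignin instead. After a day's soak at 50 °C, removal of the liquid and two washes, this lignin supports only traces of product.

If the master mix proves equally productive or better, he can keep it. Until then, I approve the routine with lignin and enzyme added together.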